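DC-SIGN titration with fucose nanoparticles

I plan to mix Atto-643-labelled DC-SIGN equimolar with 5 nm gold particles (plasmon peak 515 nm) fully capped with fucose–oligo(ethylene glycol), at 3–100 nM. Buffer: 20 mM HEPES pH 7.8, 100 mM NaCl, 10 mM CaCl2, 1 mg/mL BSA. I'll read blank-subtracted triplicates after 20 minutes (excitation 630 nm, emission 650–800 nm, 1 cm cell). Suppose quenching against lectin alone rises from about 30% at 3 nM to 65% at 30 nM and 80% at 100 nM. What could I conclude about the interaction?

My first question is how much light the gold removes without binding anything. For 5 nm particles, I estimate extinction of roughly 10⁷ per molar per centimetre at the peak, and five to ten times less in the red. That would dim the signal by about 1% at 3 nM, 5 to 10% at 30 nM and 15 to 30% at 100 nM. Correction matters at the top, but still leaves roughly 75% quenching there and barely touches the lowest point.

Could the lectin stick nonspecifically? The gold is fully capped with a protein-resistant layer, and BSA at about 15 µM exceeds the lectin at least 150-fold. Nanomolar sticking seems unlikely, whereas fucose is an established DC-SIGN ligand and calcium is plentiful. Reversal by excess mannose or EDTA would confirm the assignment.

If I assume nearly complete quenching on binding and use a 1:1 model allowing for depletion, the corrected points give dissociation constants of roughly 5 to 8 nM, which is reasonably consistent.

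I would conclude that DC-SIGN binds these particles tightly, most likely through multivalent fucose recognition, with an apparent Kd of roughly 5 nM. I would fit absorbance-corrected data with maximum quenching free, and report the result as avidity per particle.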